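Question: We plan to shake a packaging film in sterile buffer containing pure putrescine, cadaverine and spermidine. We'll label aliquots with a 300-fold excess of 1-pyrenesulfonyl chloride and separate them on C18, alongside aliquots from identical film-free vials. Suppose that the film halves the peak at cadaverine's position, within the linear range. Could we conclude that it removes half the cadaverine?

Best answer: Loss to the vial walls is the obvious objection, but your film-free vials cover that.

More subtly, you're measuring reaction products and assigning one to each starting compound. A molecule with additional reactive sites can yield several, and one may hide under a neighbour's peak. With this label, histamine can give three, probably because its imidazole ring reacts in alternative forms. The last elutes just after cadaverine and can inflate it, which would disguise the extent of removal.

That requires histamine in the vial, however, and your mixture holds only three linear amines, each giving one peak. Integrate cadaverine as usual. A halved area means that the film has removed about half from solution.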